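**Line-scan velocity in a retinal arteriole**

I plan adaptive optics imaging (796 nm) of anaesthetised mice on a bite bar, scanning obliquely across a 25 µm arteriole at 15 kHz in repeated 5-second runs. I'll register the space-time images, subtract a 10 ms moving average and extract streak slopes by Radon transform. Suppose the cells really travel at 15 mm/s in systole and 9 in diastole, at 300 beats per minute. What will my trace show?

Streak slopes record motion relative to the scanner, so retinal movement from heartbeat or breathing could add to cell velocity. A cardiac component would be especially awkward because it shares the pulse frequency. To distort a 6 mm/s swing appreciably, however, the retina would have to move at around 1 mm/s. In an anaesthetised mouse on a bite bar, excursions of roughly 5 µm over 50 to 100 ms give only 0.05 to 0.1 mm/s, and registration removes much of that. An occasional gasp would appear as a jump in the vessel walls and can be excluded.

The background subtraction might also seem to threaten the pulse, but it acts on image intensity. Each cell crosses the beam in about a millisecond or less, so its streak survives with its slope intact while stationary structure disappears. Cells advance just 0.6 to 1 µm between lines, which is ample sampling.

With slopes corrected for the angle between scan and vessel, and Radon windows short compared with the 200 ms beat, the trace should show a real 5 Hz pulsation between about 9 and 15 mm/s, with about 25 cycles per run. Eye motion should contribute only around a percent of the velocity.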